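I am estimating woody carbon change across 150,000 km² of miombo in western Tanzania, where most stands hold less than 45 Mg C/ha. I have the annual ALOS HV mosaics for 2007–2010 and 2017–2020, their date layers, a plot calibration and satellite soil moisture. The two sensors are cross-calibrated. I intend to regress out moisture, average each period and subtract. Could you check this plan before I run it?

Expect stripes along satellite paths to survive your regression. They can track soil moisture only weakly, probably partly because the provider has already adjusted the mosaics.

Instead, calculate annual percentage change in linear power for all 16 early–late pairs. Within overlapping windows spanning four paths, segment each map by days between acquisitions. Calculate each segment's change quartiles and fraction of wooded pixels above the all-pair median. Flag segments outside the window's 10th–90th percentiles on any statistic, masking areas flagged in most windows. Average each period, weighting years by their surviving pairs per pixel, then convert to carbon and subtract.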